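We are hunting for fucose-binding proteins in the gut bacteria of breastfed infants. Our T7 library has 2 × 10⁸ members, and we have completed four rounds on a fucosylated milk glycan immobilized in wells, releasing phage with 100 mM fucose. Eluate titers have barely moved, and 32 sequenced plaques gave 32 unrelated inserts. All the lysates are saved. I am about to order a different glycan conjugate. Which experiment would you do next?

I would put your fourth lysate back on the same glycan and continue through round eight. A working selection could look exactly like yours at this stage.

Even with fucose elution, a lectin phage's net advantage may be only about 15-fold per cycle. A unique member of your library would now be near one in 4,000, too scarce to affect titers or turn up reliably among 32 picks.

1. Work out the length of the selection. Convert fractions to odds with f/(1−f), then divide log(target odds / initial odds) by log(enrichment per cycle). Going from 5 × 10⁻⁹ to 10% at 10- to 15-fold takes around seven cycles.

2. Calibrate alongside, since that rate is not established across ligands. Mix a known fucose binder with insertless phage at ratios reaching your library's rarity, and monitor it by plaque PCR.

3. Keep eluting for an hour at 37°C, alternate blockers every second cycle, and sequence inserts whose sizes recur.

4. Put the purified hits on a glycan array. Release by fucose does not prove fucose specificity.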